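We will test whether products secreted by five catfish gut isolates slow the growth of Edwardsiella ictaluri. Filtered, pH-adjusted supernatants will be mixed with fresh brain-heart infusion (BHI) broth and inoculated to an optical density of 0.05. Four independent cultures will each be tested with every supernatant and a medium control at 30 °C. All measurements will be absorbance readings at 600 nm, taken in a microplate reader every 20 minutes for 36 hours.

The assay will use ordinary BHI broth. Medium supplementation becomes a concern when E. ictaluri is counted on BHI agar, where it can grow in patches, probably because isolated cells succumb to peroxide. Counting plates then call for bovine liver catalase at 100 U/mL. Here, growth is read optically in well-inoculated liquid, and no result depends on a lone cell forming a colony. The behaviour on agar gives no reason to add catalase to these wells.

We will subtract the matching uninoculated blank from each reading and average replicate wells within each culture. The primary outcome will be the area under the growth curve over 36 hours. The secondary outcome will be the maximum growth rate, estimated from the slope of log absorbance during exponential growth.

Each outcome will be analysed in a linear model with treatment as a factor and culture as a block. Dunnett's procedure will compare the five supernatants with the control, and differences will be reported with 95% confidence intervals. Reductions will be described as reduced growth, since turbidity does not establish killing.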